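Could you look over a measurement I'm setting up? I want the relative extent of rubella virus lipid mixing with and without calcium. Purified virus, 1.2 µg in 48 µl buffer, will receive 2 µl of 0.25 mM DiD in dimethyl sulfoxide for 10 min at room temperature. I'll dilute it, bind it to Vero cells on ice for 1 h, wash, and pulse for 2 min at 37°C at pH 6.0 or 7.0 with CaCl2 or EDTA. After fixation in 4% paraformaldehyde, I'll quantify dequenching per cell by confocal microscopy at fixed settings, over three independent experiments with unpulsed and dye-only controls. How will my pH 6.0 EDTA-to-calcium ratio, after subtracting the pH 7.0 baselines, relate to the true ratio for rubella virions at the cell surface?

If I follow a virion, it first spends ten minutes in 4% DMSO and 10 µM DiD. That solvent exposure is mild, although heavy dye loading could disable some particles. Both arms share the labelled stock, so disabled particles lower both signals proportionally. To distort the ratio, labelling would have to change the calcium requirement itself, which seems unlikely for a requirement residing in E1's fusion loops.

Next it waits on ice, bound but unable to fuse or be internalised. Leftover dye aggregates may accompany it, but their transfer into cells should be slow and largely independent of pH. The neutral baselines subtract that, and the dye-only controls would reveal an acid-dependent contribution.

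Then it gets two minutes of warmth. Acid triggers E1 promptly at the surface, whereas uptake and endosomal acidification generally take longer, so little signal should come from inside. Fixation without detergent then leaves the transferred dye in membranes.

I expect your ratio to approximate the true ratio for surface lipid mixing over that pulse, and probably to be low, since rubella fusion needs calcium. Subtract each condition's own pH 7.0 baseline, keep the detector unsaturated, and keep the EDTA samples calcium-free until fixed.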